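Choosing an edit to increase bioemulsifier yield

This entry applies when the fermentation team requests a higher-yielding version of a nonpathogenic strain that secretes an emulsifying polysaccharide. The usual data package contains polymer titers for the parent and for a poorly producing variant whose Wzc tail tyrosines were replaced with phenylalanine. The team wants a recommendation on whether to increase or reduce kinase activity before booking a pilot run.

Establish the direction of regulation before recommending either edit. The poor producer seems to argue for more phosphorylation, but phenylalanine can imitate phosphate by breaking a tyrosine hydroxyl's contact with the adjacent subunit. Increasing phosphorylation could then reduce yield.

1. Keep the tail intact and change the Walker A lysine to alanine. This stops catalysis while retaining a protein that export may require.
2. Delete the partner phosphatase separately, to test increased phosphorylation.
3. Combine both edits. Matching the inactive kinase supports the phosphatase acting through that kinase's targets.
4. Measure titer and biomass alongside the parent, because plates can hide gains.
5. Blot for kinase to detect protein loss. Confirm that phosphotyrosine seen in the phosphatase deletion disappears in the double mutant, since the parent may show none.
6. Advance the inactive kinase if it raises yield while phosphatase deletion lowers it. Advance the deletion if the reverse holds. If both lower yield, advance neither.

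Repeat this for each new species. Evidence for the reversal comes from one organism, and some producers need kinase activity.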